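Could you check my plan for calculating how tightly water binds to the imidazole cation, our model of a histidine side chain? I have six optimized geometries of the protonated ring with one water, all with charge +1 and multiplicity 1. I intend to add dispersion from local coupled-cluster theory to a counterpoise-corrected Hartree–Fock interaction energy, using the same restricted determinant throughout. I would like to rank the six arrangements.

Using one restricted determinant throughout is the usual approach, and it can cost accuracy for radicals. In open-shell HFLD (Hartree–Fock plus London dispersion), only dispersion needs that determinant, so the reference energy should by default come from unrestricted Hartree–Fock.

Your cation, however, comes from protonation and has multiplicity 1. Both fragments are ordinary closed shells, so that choice does not arise. Go ahead with restricted Hartree–Fock (RHF). For each geometry, calculate E_RHF(complex) − E_RHF(imidazolium) − E_RHF(water), all in the full complex basis, add the dispersion energy, and rank the totals.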